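When does a creature of habit look adventurous? Psychologists often score exploration as choosing the less valuable of two options. After the rewards swap, that option is usually the old favourite, so habit earns exploration points, even in late trials. In general, a score with two sources flatters anyone well supplied with the unintended one.

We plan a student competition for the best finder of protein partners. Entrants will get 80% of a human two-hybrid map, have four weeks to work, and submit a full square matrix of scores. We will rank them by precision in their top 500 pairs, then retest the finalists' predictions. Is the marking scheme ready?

Match the parts.

| Learning task | Competition |
|---|---|
| Exploration | Finding partners |
| Lower-value choices | Precision in the top 500 |
| Repeating the old favourite | Pairing a protein with itself |
| Late trials retain the habit | Retests confirm real homodimers |

An entry crowded with self-pairs could thus take the prize with almost no new partners, because self-interactions are far denser than interactions between different proteins. The scheme needs changing.

Habit has to be estimated, but self-pairs can simply be counted, which makes this repair easier:

- Record the self-pairs in each top 500.
- Remove the diagonal and training pairs from all entries, and self-interactions from the answer key.
- Take a new top 500 for marking and retesting.
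- Mark self-interaction prediction as a separate event, with random self-pairs as a baseline.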